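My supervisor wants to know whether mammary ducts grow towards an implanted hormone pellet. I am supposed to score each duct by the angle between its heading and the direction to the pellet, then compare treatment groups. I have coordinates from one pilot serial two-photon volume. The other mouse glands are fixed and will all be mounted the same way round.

I should embed those glands with 90 μm fluorescent spheres and realign the planes before scoring anything. Smooth-looking stacks can accumulate sideways drift, perhaps hundreds of microns, distorting angles. Identical mounting could repeat that bias in every gland, and the pilot cannot reveal its size.

Each sphere keeps one true lateral centre through several 15 μm sections. I'll equate its apparent jumps to differences between plane offsets, solve for all offsets by least squares weighted for centre uncertainty, with the first held at zero, and subtract them. Spheres excluded from fitting should then show no lean.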